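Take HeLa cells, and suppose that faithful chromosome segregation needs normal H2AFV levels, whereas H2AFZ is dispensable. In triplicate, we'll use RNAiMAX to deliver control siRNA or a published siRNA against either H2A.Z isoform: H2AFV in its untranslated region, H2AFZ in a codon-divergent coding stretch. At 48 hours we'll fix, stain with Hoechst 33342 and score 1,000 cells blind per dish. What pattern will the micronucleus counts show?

Micronucleus scoring was developed on dividing cells, and it relies on a missegregated chromosome passing through mitosis into a visible interphase body. Knockdown with siRNA relies on efficient delivery, a distinguishable transcript and a protein that declines within the experiment. HeLa cells transfect well, divide roughly daily and have weak p53 function, so they generally continue cycling after segregation errors.

The least certain property is protein loss, because histones in chromatin can be long-lived. To erase the effect, H2AFV would have to stay near normal through almost every division before fixation. However, H2A.Z exchanges comparatively quickly, and replication dilutes the existing pool. Substantial depletion by the second division is likely, so persistence should limit the size of the increase without abolishing it.

Specificity also deserves thought, since the two proteins differ by only three amino acids. However, siRNAs recognise RNA, and the untranslated and codon-divergent targets distinguish these transcripts, making substantial cross-silencing unlikely. H2AFZ depletion might also slow proliferation and so hide errors, but under the stated premise there are no extra errors to hide.

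The counts should therefore show a clear increase in micronucleated cells with H2AFV siRNA, while H2AFZ siRNA stays near the control. As a rough estimate, controls will show a few percent, or some tens of cells per 1,000, and H2AFV depletion perhaps twice that or more, which this scoring effort can resolve.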